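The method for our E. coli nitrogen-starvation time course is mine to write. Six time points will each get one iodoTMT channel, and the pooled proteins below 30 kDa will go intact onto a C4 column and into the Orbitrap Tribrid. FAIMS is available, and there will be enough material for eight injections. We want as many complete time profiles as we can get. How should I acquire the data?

Each useful result needs two different things to happen to the same kind of ion, and I shouldn't assume that they share an optimum. If one reaction needs a gentle push and the other a violent one, even a spread of middling settings can miss the second. Tuning by the first alone would never reveal that.

In this experiment, backbone cleavage tells me which proteoform I have, and reporter release gives me its six time points. For intact proteins, the reporters take much more energy. If I optimized for identifications, I could use up all eight injections collecting names with broken profiles.

That rules out borrowing stepped HCD at 30/40/50% from peptide work. It may complete only a quarter of the cysteine-containing identifications, however convincing those few profiles look. I'll give each precursor a CID scan at 25% normalized energy for sequence and an HCD scan at 80% for reporters, with a 2 m/z window and stepped FAIMS voltages. I expect to give up about 30% of identifications and get roughly twice as many full profiles.

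Even then, I should budget for only about 60% completeness among the 40% or so of identifications that contain cysteine, or around 240 profiles per thousand. The energies are starting points, so I'll count six-channel profiles after the first injection before committing the other seven.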